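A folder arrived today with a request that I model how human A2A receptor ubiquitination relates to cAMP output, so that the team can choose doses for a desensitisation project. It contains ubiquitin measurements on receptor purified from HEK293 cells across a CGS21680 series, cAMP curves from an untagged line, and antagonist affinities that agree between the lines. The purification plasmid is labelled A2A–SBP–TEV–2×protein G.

The order on that label tells me the cassette sits on the receptor's tail, while the cAMP curves come from receptor with a free tail. I cannot join those datasets by dose. Protein G plus streptavidin-binding peptide (SBP) in that position shifts the cAMP curve about twentyfold to the right, probably by disturbing Gs coupling. The tail's length is no protection, and matching antagonist affinities cannot reveal the problem.

Rescaling the doses will not rescue the model, because ubiquitination need not shift in step with cAMP.

I will request a rebuild as 2×protein G–TEV–SBP–A2A. The short N-terminus accepts this cassette despite having no signal peptide. We should run whole cAMP curves on about three new clones, the old line and untagged cells, all at similar Bmax. I will accept clones whose EC50 ratio to untagged is around one, within clone variation, with a comparable plateau. Then we can collect both measurements in the same line. Before recommending doses, I also want a separate check that its ubiquitination resembles that of untagged receptor.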